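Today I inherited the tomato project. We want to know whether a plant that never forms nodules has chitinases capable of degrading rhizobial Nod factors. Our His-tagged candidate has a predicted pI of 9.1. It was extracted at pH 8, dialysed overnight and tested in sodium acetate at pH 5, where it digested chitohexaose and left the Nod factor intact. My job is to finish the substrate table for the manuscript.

I cannot enter "not cleaved" yet. A chitinase can work on oligomers under conditions that hide its activity on Nod factors, so the chitohexaose control does not settle this. The acidic assay or time spent near the pI might be responsible. Since I cannot tell which, I will change extraction, handling and assay together.

I will purify a new batch cold in phosphate at pH 7.5, eluting with 600 mM imidazole. The eluate immediately gets an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to bring it to pH 7.0. Dilution into the reaction will deal with the imidazole, so I can skip dialysis and start that day.

I will incubate 0.25 µg/mL enzyme with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, with 0.5% DMSO and 10 µg/mL BSA, for 12 hours at 37 °C beside an empty-vector control. Then I will look for acylated fragments by HPLC and mass spectrometry.

This recipe rests on one enzyme. If ours stays inactive, I will compare pH 5, 6 and 7 on one fresh batch, then try more enzyme and other Nod factors.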